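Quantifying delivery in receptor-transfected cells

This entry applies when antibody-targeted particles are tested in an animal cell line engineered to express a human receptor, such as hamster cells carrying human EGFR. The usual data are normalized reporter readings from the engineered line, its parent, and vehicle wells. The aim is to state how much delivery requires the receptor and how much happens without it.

1. Include vehicle, particle-only, and antibody-blocked particle wells for both lines. The parent alone is an uncertain blank, because its native receptor may bind your antibody. Even cetuximab, which fails to recognize mouse EGFR, appears to recognize the hamster protein.
2. Start blocking an hour before dosing and continue throughout, so the targeted epitope stays occupied. Titrate to maximal inhibition, beginning near 80 µg/mL for cetuximab.
3. Use a sensitive readout, since counting positive cells can hide weak delivery.
4. After vehicle subtraction, take unblocked minus blocked signal within each line. This is receptor-dependent delivery, and the blocked value is that line's background.
5. Review the parental difference before calling anything nonspecific. Native receptor delivery near 1% of the engineered signal scarcely affects the main result but can dominate the apparent background.
6. Validate the block. An isotype competitor should do nothing, and irrelevant-antibody particles should roughly match blocked wells.
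7. Follow a parental drop with staining and knockdown, because hamster cross-recognition is not genetically established and every antibody and host pairing needs its own test.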